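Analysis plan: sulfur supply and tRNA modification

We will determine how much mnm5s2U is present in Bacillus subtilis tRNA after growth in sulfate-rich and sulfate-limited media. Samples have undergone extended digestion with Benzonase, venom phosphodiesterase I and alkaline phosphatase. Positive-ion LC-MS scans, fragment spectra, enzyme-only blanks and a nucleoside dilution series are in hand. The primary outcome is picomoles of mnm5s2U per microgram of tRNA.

Our ion list will include m/z 458.1 ± 0.2 alongside 304.096 (nucleoside) and 610.121 (dinucleotide). Digestion can divert mnm5s2U into this unidentified +154 Da product, causing undercounting despite little residual dinucleotide and good spike recovery.

We will search every retention time, confirm peaks against isotope patterns, base fragments and blanks, and sum the three areas after dividing each by its own response factor. Totals assuming equal responses will be labeled semiquantitative. Because the product is poorly characterized, we will use no fixed correction and will check totals under different digestion conditions.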